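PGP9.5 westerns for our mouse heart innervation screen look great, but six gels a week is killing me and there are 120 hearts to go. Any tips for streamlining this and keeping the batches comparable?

Change the readout before running more gels. Cardiomyocytes also make PGP9.5 (UCHL1) and probably supply most of it even in healthy mouse ventricle, so a clean band can miss major nerve loss. Report your existing blots as total UCHL1, and save a slice of each remaining heart for fiber counts before homogenizing.

For lysates, screen with tyrosine hydroxylase (TH), which reflects both sympathetic fiber number and expression per fiber. If TH westerns show one clean band, I'd switch to dot blots, which fit 120 hearts in duplicate on three or four 96-well membranes. First confirm that a dozen lysates match their TH westerns and that secondary-only spots are blank. Try 1 to 5 µg per spot on nitrocellulose, keeping detergent low.

Make one pooled lysate, freeze single-use aliquots and put a dilution series on every membrane to check linearity and link batches. Normalize to total protein, randomize groups across membranes and stick to one antibody lot.

If the dots disagree, 26-well midi gels will cover everything once in about six gels. Either way, homogenize the same region from every heart, since innervation varies regionally, and confirm hits on sections.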